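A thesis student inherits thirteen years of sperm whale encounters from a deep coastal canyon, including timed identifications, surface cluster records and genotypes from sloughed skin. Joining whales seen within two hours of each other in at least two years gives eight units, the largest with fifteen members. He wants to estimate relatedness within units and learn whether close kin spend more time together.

**1. Why should he hold off on using those eight units?**

A link, once earned, lasts forever. Two units that slowly joined, or two matrilines that are often apart, can therefore appear as one. Many pairs may connect them, leaving no single bridge to spot. Lumping can lower mean relatedness, while subdivision can strengthen the correlation between kinship and association.

**2. What should he calculate first?**

Within each unit, he needs half-weight indices for every well-covered year: double the days a pair shared a cluster, then divide by the sum of their individual identification days. He should divide each annual network using eigenvector-based modularity, reading values beyond roughly 0.3 as suggesting subdivision, and tally the subsets' days together and apart.

**3. How does that change his list?**

Subsets that move from separate lives to lasting companionship remain distinct units, with their merger dated. Those that come and go remain one unit, whose modules he compares with genetic mother-offspring clusters. Few cases support this distinction, so he should check whether pooling or splitting changes his conclusions.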